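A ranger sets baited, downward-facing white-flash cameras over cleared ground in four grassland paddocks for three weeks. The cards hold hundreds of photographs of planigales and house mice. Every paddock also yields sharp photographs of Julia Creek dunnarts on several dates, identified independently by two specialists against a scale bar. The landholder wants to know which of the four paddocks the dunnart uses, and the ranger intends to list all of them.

**1. When can a survey of this kind mislead?**

It misleads when the target is missing or seldom seen, and plentiful pictures of other animals are taken as proof that it is absent or scarce. Those pictures show only that the equipment works. This camera arrangement may detect resident Julia Creek dunnarts about a tenth as often per night as box traps. A blank therefore has to be judged by P = 1 − (1 − p)^n, the chance of at least one detection in n working camera-nights, where p is the target's own nightly rate with that setup at occupied sites.

**2. Does that difficulty affect the ranger's answer?**

No, because the dunnart itself was photographed and reliably identified in every paddock. There is no blank to explain, and nothing in the conclusion rests on the planigales or mice. A camera that often misses an animal still provides a valid record when it does photograph one. Neither box trapping nor a detection calculation could change the list, so the ranger can proceed as intended.

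**3. How should the ranger complete the report?**

First, match each card to its station and paddock, and check the image dates against the deployment log. Next, group the photographs into events, for example by requiring ten-minute gaps, so that one visit is not reported many times. Then tabulate the coordinates, dates and working camera-nights for each paddock. Archive the diagnostic images with the specialists' identifications. Finally, state that Julia Creek dunnarts used all four paddocks during the survey. That is a statement of presence, which is all the landholder asked for, and it makes no claim about numbers.

Camera performance has been mixed among research groups. If a later survey leaves a paddock blank, check the local detection rate before concluding that the dunnarts have gone.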